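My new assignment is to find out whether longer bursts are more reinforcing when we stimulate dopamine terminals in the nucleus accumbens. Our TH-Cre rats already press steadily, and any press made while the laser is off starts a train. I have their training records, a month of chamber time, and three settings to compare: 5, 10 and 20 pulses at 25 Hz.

I should pilot a 1 s lockout after each train ends before comparing anything. On our present schedule, all three bursts might keep the rats pressing as fast as they can, and I would mistake their speed limit for equal reinforcement. A pause asks which burst can sustain responding across a gap.

With cues off, I will give one burst length per session, in 10-minute blocks at 0, 1, 3, 10 and 0 s. I will square-root the press counts from each block's last five minutes and test length by lockout within rats. Unrewarded presses count, but I will log them separately to check that presses during stimulation do not explain the result.

My starting value comes from limited mouse VTA work, and findings vary among labs. Mice can falter at 3 s, while rats trained gradually can persist at 20 s. I will lengthen the wait if everything stays high and shorten it if everything collapses.

Random ratios of 5–10 also deserve a pilot. They can distinguish 20 from 50 Hz in rats, but I must check that they distinguish durations without extinguishing pressing.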